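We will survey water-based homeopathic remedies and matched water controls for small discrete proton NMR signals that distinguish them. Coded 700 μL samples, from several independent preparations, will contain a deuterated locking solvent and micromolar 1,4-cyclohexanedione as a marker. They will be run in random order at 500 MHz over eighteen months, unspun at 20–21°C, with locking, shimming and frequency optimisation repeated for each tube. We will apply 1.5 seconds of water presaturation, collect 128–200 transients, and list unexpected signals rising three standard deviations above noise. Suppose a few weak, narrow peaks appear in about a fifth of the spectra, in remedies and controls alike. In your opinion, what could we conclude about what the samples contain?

Let's start with the scale. Water protons are about 110 molar and we are looking for micromolar signals, roughly a hundred million times smaller. Presaturation removes most of the water signal, but at this level tiny instrumental imperfections matter. Radiofrequency pickup, receiver spurs and images of the residual water can all give narrow lines, and coherent ones can survive averaging. They need only just clear the noise to make our list, which is quite plausible intermittently over eighteen months. Leaving the tubes unspun removes spinning sidebands, but not these features. Coding and random order simply spread them evenly across both groups.

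Next we have the threshold. Noise exceeds three standard deviations upward at roughly one point in 740, and each spectrum has thousands of points. Unless we require a proper line shape and recurrence, chance alone could supply our peaks.

We could also have real traces of acetone, acetate or ethanol from tubes and handling. These would give the same even distribution, so that pattern cannot separate contaminants from artefacts. Our marker shows that we can detect a micromolar solute, but it doesn't authenticate any other peak.

So we can conclude that we found no discrete signal distinguishing remedies from controls at our sensitivity, apart from anything hidden under the water or saturated by exchange with it. We cannot yet conclude that the weak peaks represent anything in the samples, even shared impurities. We should rerun the positive tubes promptly, then change the carrier offset and spectral width while keeping presaturation on water, and ideally use a second spectrometer. Real resonances will recur at the same chemical shift, whereas noise will vanish and instrumental lines will generally move or disappear. Only the survivors are worth assigning, which we can do by spiking with the suspected compounds.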